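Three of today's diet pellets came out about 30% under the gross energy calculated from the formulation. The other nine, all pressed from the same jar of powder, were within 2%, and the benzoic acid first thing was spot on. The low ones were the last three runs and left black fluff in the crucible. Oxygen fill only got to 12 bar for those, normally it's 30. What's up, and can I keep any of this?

Those three pellets burned incompletely because they were short of oxygen. The black fluff is soot, whose energy was never released, and 12 bar supplies only about 40% of your usual charge. As they were the last runs, the cylinder has probably run low.

Keep the other nine, provided they filled to 30 bar and burned cleanly, and keep the benzoic acid calibration. Exclude the three low results, recording the pressure and soot as the reason. You can't reliably correct them by weighing the residue, because energy also remained in carbon monoxide and other unburnt products.

For the next session:

1. Read the cylinder gauge with the valve open. If it is near 12 bar, replace the cylinder, which needs to be comfortably above 30 bar to deliver a full fill.
2. If there is plenty of pressure, check the regulator setting, then look for a leaking connection or blocked inlet valve. If the cylinder emptied unusually fast, check the line with oxygen-compatible leak detector. Keep oil and grease off all fittings.
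3. Clean and dry the bomb, electrodes and crucible, since leftover soot can burn and inflate the next result. Replace any worn seals.
4. Fill to 30 bar and check for leaks as the manual directs, usually by immersion. Never fire a bomb that is leaking.
5. Run one benzoic acid check, expecting about 26.45 kJ/g or your certificate's value.
6. Burn three fresh pellets from the same jar at your usual mass. You should see only pale ash. If soot persists at full pressure, reduce the mass by about a quarter and check that the pellets hold together.

If all twelve were simply replicates of one diet, nine good runs are ample and you can skip the repeats unless your protocol requires them. From now on, make full fill pressure a condition for firing, and vent any suspect burn in a fume hood because of the carbon monoxide.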